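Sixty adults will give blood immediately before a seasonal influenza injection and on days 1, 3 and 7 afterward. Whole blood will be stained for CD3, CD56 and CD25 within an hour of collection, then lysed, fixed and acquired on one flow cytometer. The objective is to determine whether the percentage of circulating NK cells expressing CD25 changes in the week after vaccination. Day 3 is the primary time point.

CD25 can miss a vaccine effect when it is measured after culture with influenza antigen in pooled human serum. Under those conditions it is already induced in baseline samples, and the induced level stays the same after vaccination. Here, blood is stained straight after the draw, with no culture step, so the measurement describes CD25 expression in the circulation. That is the quantity the objective concerns, and a standard paired analysis applies.

NK cells will be gated as single CD3-negative, CD56-positive lymphocytes by an analyst blinded to visit. The CD25 boundary will be set with the panel's usual fluorescence-minus-one control. For each participant, the baseline percentage will be subtracted from the percentage at each later visit.

A mixed model with visit as a fixed effect and a random intercept for participant will estimate the mean changes. Days 1 and 7 will be secondary contrasts, with Holm adjustment. The primary result will be reported as the day 3 change in CD25-positive NK cells, in percentage points, with its 95% confidence interval.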